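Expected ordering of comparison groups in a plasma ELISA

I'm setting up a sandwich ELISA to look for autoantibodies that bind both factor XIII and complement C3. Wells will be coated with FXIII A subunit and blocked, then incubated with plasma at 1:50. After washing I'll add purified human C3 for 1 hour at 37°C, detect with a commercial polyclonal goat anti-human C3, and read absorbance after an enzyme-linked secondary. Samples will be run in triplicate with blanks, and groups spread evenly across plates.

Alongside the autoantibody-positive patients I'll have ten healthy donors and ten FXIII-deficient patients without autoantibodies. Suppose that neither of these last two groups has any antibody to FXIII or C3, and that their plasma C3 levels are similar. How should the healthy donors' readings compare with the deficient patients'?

The detection antibody is a polyclonal applied to wells coated with FXIII A, so any reactivity it has towards FXIII would give signal without a bridging autoantibody. That might seem to favour healthy donors, since they have FXIII in their plasma and the deficient patients have little or none.

However, the FXIII available to that antibody is overwhelmingly the coating, which is the same in every well. Plasma at 1:50 contains only roughly 0.2 to 0.4 μg/mL of FXIII, and with no capture antibody and a blocked surface, nearly all of it leaves in the wash. To separate the groups, a substantial amount would have to stay behind and also be recognised well by an antibody raised against an unrelated protein. That is unlikely. Cross-reactivity with the coating would raise both groups' readings equally and leave their comparison unchanged.

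The same reasoning applies to C3 sticking directly to the coating or plastic. Every well receives the same purified C3, and the two groups have similar plasma C3, so that contribution should be shared too. Spreading the groups evenly across plates keeps plate differences from creating an ordering.

Specific signal requires an antibody that holds the coated FXIII and also captures C3, and by your assumption neither group has one. The healthy donors and the deficient patients should therefore give about the same background readings, with overlapping ranges and no systematic difference. Both may sit somewhat above the buffer blanks, because plasma adds some nonspecific binding. Those twenty samples give you the negative baseline against which to compare the autoantibody-positive patients.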